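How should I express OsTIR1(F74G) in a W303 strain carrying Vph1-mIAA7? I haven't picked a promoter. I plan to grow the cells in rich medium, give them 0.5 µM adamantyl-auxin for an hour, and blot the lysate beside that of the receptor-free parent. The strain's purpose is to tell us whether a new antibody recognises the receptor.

The natural choice is maximum expression, and maximum drive sometimes reduces the outcome you care about. Lung organoids pushed hardest toward a new cell fate, for example, can become difficult to recover as live cells, for unknown reasons. Likewise, receptor made from the very strong TDH3 promoter can deplete its target less completely than receptor from moderate ADH1, while increasing loss before auxin.

That may well happen in your cells, but it matters only if the answer depends on the target's level. You are detecting the receptor itself, and leftover Vph1 cannot change whether an antibody recognises it.

Go ahead with TDH3, which gives you plenty of antigen. Load equal amounts of the two lysates, and look for a band of the expected size that is absent from the parent.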